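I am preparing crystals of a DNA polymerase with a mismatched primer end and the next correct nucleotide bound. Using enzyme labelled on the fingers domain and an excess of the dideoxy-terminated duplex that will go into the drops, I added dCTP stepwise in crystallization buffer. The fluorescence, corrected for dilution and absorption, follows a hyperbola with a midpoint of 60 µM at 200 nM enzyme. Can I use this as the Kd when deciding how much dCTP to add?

Yes, you can use 60 µM as the net Kd of that complex.

A midpoint needs more scrutiny when it comes from incorporation rates. During slow mismatch extension, rates can go on rising after the active site is full, possibly because a second nucleotide binds weakly and speeds up chemistry. The rate midpoint then makes binding look weaker than it is.

Your duplex is dideoxy-terminated, so there is no incorporation to accelerate. You measured an equilibrium directly, on the same DNA you intend to crystallize. The enzyme concentration was also far below the midpoint, so nucleotide depletion is negligible and a hyperbola is the right fit.

Calculate occupancy as [dCTP]/(Kd + [dCTP]), using the free concentration. You will need about 0.55 mM for 90% occupancy and about 1.2 mM for 95%. Add enough extra to cover what the concentrated protein binds, and keep free magnesium at the level used in the titration. Report the value as the net Kd with a dideoxy primer, and go ahead with your drops.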